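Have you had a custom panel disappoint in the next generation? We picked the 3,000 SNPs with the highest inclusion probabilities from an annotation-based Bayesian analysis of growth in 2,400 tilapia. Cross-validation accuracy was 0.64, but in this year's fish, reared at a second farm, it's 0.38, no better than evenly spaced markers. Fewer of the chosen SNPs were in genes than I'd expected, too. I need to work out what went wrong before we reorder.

My best bet is that 0.64 was inflated, a common trap with custom panels. I'd check these in order:

1. SNP selection may have leaked into validation. If you chose the SNPs using all 2,400 fish, the test folds helped pick them. Repeat the selection inside each training fold, alongside evenly spaced markers. If the advantage vanishes, that's your answer.
2. Random folds may have split full sibs, rewarding family resemblance and shared tank effects. Hold out whole families for a more conservative estimate.
3. Growth may rank differently at the second farm. Suspect this if properly nested accuracy stays well above 0.38, calculated the same way. Estimate the genetic correlation between farms, and if it's below about 0.8, treat them as separate, correlated traits.

The shortage of genic SNPs isn't worrying by itself. With long family haplotypes, inclusion probability is spread across linked markers, so the top ones are mostly tags.

Hold the order until you've run the nested comparison. Unless the selected SNPs clearly win, buy an evenly spaced panel with good minor allele frequencies, plus any convincing large QTL. Genotype parents densely so you can impute the offspring, and retrain each generation with fish from both farms. This year's fish are a useful start.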